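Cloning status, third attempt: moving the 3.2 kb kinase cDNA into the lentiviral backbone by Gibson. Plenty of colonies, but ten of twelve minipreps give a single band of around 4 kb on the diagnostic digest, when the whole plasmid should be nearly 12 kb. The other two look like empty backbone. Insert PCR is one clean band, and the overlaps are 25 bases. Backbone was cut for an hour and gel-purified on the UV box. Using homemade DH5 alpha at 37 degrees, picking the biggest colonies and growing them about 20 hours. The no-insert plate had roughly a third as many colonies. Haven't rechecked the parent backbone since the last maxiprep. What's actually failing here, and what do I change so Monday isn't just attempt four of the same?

You're most likely recovering plasmids that have recombined between the LTRs, leaving about 4 kb of origin, resistance marker and one LTR. DH5 alpha at 37 degrees, big colonies and long cultures all favor that product. It may already be in your maxiprep, where it could escape cutting and carry over.

Before Monday, run the parent uncut and with a diagnostic digest beside one bad miniprep, and send both for whole-plasmid sequencing. If the parent contains the small species, retransform it or return to a verified stock. If it's clean, the deletion is probably arising after transformation.

Either way, switch to commercial NEB Stable or Stbl3, grow plates and cultures at 30 degrees, and pick small colonies after about 24 hours. Screen by PCR across an insert junction, and harvest cultures before they saturate.

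The empty clones and no-insert background suggest incomplete cutting, so digest 2 micrograms for three hours, with two enzymes if possible. Excise under blue light, since UV damage cuts the yield of real clones. Your insert and overlaps sound fine. Assemble 50 to 100 ng of backbone with a twofold molar excess of insert for an hour at 50 degrees, and repeat the no-insert plate.

If a verified backbone still fails, use restriction ligation. If only insert-bearing clones rearrange, suspect kinase toxicity and try room-temperature growth.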